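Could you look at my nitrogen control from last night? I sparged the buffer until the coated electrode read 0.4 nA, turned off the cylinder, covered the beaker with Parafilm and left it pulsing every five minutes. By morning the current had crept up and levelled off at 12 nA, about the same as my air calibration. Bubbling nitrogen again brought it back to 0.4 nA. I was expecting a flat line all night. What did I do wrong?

Your electrode is fine, and the only mistake was expecting Parafilm to keep oxygen out. Once the nitrogen stopped, air got in around the rim and cables, and more slowly through the film itself, until the buffer was air-saturated again. That is why the current levelled off at your air calibration value. The return to 0.4 nA on sparging confirms it, because electrical leakage or electrode drift would not disappear with nitrogen.

You actually got a useful control out of it. After a whole night of pulsing, the zero was unchanged and the air reading still matched your calibration.

For a flat line, keep the nitrogen running. Use a glass flask or bottle with a tight rubber stopper, snug holes for the electrodes and a narrow vent. Sparge for 20 to 30 minutes, or until the reading is steady, then lift the inlet just above the liquid and leave a gentle flow overnight, with the room ventilated. Pass the gas through a water wash bottle first to limit evaporation, and run the outlet into a bubbler, where a bubble or two per second shows that you have slight positive pressure. Keep the tubing short and avoid silicone, which is very permeable to oxygen. If the current still creeps up, increase the flow briefly, and if it falls, look for a leak at the stopper or connections.

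If you can't leave the cylinder on, use freshly made sodium sulfite, about 1 to 2% by weight, in a full, stoppered bottle. It consumes oxygen as it leaks in. It also changes the pH and ionic strength, which can affect a coating, so rinse well, soak in buffer and recheck the air reading afterwards. A reading slightly below 0.4 nA in sulfite would suggest that your sparging leaves a trace of oxygen.

You only need to repeat the night if you want a continuous record of the zero. If you just wanted to know whether it shifts by morning, you can carry on with your experiments.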